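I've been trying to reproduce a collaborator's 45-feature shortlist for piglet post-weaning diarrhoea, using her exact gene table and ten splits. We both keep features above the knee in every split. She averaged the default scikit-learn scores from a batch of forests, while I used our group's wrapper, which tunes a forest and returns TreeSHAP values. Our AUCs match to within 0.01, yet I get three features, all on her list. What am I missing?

My best bet is the importance score, compounded by using a single forest. Her default is Gini (impurity) importance, which, averaged over forests, can select more consistently across splits than SHAP. One miss eliminates a feature, yet AUC barely changes because correlated genes substitute for each other. Gini isn't steadier on every dataset, so check on yours.

Count the features above the knee in each split, then work through these causes:

1. Start with the score. Compute both on the same forests with her knee code, compare how often each feature is selected, and check that the wrapper averages absolute SHAP values. If Gini is steadier, use it for the shortlist, though steadier doesn't mean biologically truer.
2. If your lists are long but overlap poorly, suspect forest noise too. Average importances over 20 to 50 seeds per split, with about 500 trees each, before finding the knee, and compare the scores again.
3. If your lists are short, tuning may be concentrating importance on a few genes, especially through a large max_features. Use her settings (the classifier defaults are max_features="sqrt", unlimited depth and min_samples_leaf=1).

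If matching all three doesn't recover roughly 45, run her script on one split and compare preprocessing and package versions.

Also look at how often you selected her other 42. If most score eight or nine, you largely agree already, and a shared rule of eight in ten would be less brittle.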